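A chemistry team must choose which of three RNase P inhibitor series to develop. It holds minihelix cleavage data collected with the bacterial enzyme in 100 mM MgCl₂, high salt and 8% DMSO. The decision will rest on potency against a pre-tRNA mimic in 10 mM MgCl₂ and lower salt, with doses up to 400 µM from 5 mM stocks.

Ordinarily one would keep the solvent and normalize to vehicle, but this conceals solvent inhibition. Write the measured rate as

v = v₀ × s × f,

where v₀ is the solvent-free rate, s is the fraction surviving the solvent, and f is the fraction surviving the compound. Dividing by the vehicle rate cancels s, while relative background noise grows as 1/s. A small s therefore makes the ranking unreliable.

Crucially, s depends on substrate and buffer. It can stay near one at 30% DMSO with a minihelix in high magnesium and salt, but only to about 2% in the more native assay. The required percentage, 100 × 0.4 mM / 5 mM = 8%, should be expected to inhibit.

Because these limits come from few assays, measure s as vehicle rate / v₀ at 0, 0.5, 1, 2, 5, 8 and 10% DMSO under follow-up conditions. If 8% fails, concentrate the stocks or dissolve fresh solid in PEG 200, checking solubility and remeasuring s. Rank the series once s is near one.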